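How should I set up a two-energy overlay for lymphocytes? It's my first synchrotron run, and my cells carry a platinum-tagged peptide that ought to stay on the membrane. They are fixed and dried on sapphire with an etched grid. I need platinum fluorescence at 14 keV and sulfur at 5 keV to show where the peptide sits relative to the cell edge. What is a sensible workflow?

**Best answer:** Most people would find the cells in sulfur, map the platinum next, and line things up on the grid. The catch is that a 5 keV scan can make even fixed, dried cells smaller. You would be laying platinum from a shrunken lymphocyte over its older, larger outline, and membrane peptide could look cytoplasmic. The grid only takes care of drift.

**Do platinum first on every cell, and sulfur last.** Take microscope pictures beforehand, keep your focusing to throwaway cells, and save complete spectra. When you go down to 5 keV, use no more dwell than a readable edge needs, because that scan can still distort the cell. Take pictures afterwards too, and compare diameters.

Then fit, align, and check your outline against zinc from the 14 keV data. If it is off by over a beam width or so, cut the exposure or trace the original picture instead.

Not every lab sees this, and the cause is unsettled, so run a throwaway cell twice to find out how yours behave.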